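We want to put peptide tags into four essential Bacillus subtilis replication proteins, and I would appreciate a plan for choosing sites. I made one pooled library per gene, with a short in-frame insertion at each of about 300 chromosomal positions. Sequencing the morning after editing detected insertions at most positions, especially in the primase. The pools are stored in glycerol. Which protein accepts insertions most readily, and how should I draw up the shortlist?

Grow the pools further before choosing anything. Cells with a disabling insertion may still be present the next morning, and each gene sheds them at its own speed. Your primase could look accommodating simply because its failures fade slowly.

Revive the stocks overnight and save a time-zero sample. Run three cultures per pool, diluting before OD600 passes 0.5 and moving about 300,000 edited cells each time, with extra volume to allow for unedited cells. Add up log2(final OD/starting OD), and collect at 5, 10 and 15 doublings.

Sequence to similar depth per insertion, then graph the share of designs under about ten reads. Pick a single time by which all four graphs have plateaued. Fifteen doublings is not established for your proteins, so keep going if one still climbs.

Rank the proteins by insertions remaining over insertions designed at that time, noting the decrease from your first counts. Shortlist sites with steady frequencies, since declining ones are impaired or on their way out. Then construct your favourites individually and check their growth.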